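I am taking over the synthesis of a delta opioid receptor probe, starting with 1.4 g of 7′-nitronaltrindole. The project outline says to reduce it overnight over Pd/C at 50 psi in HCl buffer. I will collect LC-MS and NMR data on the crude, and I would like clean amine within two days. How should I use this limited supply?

I should change the reduction before spending any material. Those conditions give a monochlorinated version of 7′-aminonaltrindole as a byproduct, with the chlorine most likely coming from HCl. I cannot budget for the loss, since the amount formed is not established. The impurity also has an amino group, so it could follow my product into the probe.

Raney nickel with hydrazine gives clean amine in good yield without chromatography. It is also quicker, cheaper and easier to work up, which suits my deadline.

I have enough for two 690 mg batches. Each goes into 30 mL of ethanol, followed by 2 teaspoons of wet Raney nickel in portions and 561 μL of hydrazine (7.7 equivalents), drop by drop. It then needs an hour of stirring at room temperature under nitrogen, with a bubbler to release gas. I will handle the toxic hydrazine in the hood and keep the pyrophoric filter cake wet.

My fallback would be to try the free base with Pd/C in acetic acid, checking the crude for a 3:1 pair at m/z 464/466. Tomorrow I will start the first nickel batch.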